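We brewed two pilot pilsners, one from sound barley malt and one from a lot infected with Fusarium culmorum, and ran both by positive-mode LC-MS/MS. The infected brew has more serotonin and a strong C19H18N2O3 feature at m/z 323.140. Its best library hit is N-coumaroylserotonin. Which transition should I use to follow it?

Start with 323.1 → 131.05, after confirming that fragment in your pilsner's spectrum. In such beer, this feature can accompany serotonin and resemble coumaroylserotonin overall while giving cinnamoyl at 131.050 instead of coumaroyl at 147.044. The oxygen missing from the acyl ion sits on the amine half, so the precursor is identical, but the library compound's transition could miss it. Optimize on your extract, then spike in authentic coumaroylserotonin. A separate peak giving 147.044 rules out the hit. The amine remains unconfirmed, so report a putative oxygenated cinnamoyl-serotonin derivative.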